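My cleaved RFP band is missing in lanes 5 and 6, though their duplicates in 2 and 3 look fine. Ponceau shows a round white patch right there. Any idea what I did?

You most likely trapped an air bubble between the gel and the membrane. It blocks transfer and leaves just that kind of round white patch on Ponceau. With lanes 2 and 3 looking fine, your samples are probably fine too.

A dry spot on the membrane can look similar, particularly with PVDF, though it tends to be more irregular. If the patch returns in the same position on another blot, check for a worn sponge or a dirty electrode plate.

Next time, wet the membrane evenly (methanol for 30 seconds first if it's PVDF) and soak it in transfer buffer for five minutes. Assemble the stack with plenty of buffer, lower the membrane from one edge, and roll it gently, then roll again after the top filter paper. Use cold buffer that hasn't just been shaken, and make sure the stack is snug. Checking Ponceau before blocking lets you catch a bubble before spending antibody on it.

Reprobing won't recover the band, because the protein never reached the membrane. Use lanes 2 and 3, and treat 5 and 6 as missing data rather than as no cleavage. If you need the duplicates or a figure, rerun them alongside the samples from 2 and 3 so that the comparison is on one blot.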